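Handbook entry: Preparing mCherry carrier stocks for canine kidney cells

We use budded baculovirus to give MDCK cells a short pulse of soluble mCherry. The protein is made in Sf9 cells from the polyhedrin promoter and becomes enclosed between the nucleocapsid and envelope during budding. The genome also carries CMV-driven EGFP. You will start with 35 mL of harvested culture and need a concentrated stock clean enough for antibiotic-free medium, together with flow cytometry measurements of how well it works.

The order of these steps matters most. Filtering concentrated virus, the usual finish, can severely reduce protein delivery while barely lowering titre. The probable but unproven reason is that shear releases cargo from the loose envelope and leaves the genome deliverable.

1. Spin the culture at 4,000 × g for 10 minutes to remove cells and debris.
2. Pass the dilute supernatant through 0.45 µm PVDF. Virus filtered at this stage delivers protein well, although some loss is possible. Work aseptically from here onwards.
3. Concentrate the virus by pelleting in sterile tubes at 80,000 × g for 90 minutes.
4. Resuspend in 1 mL of ice-cold sterile PBS, pH 7.4, pipetting gently to spare the envelopes.
5. **Aliquot without filtering, even if you missed step 2.** Larger pores, low-binding membranes and slow flow cannot be assumed to protect the cargo.
6. Culture a sample, because this procedure does not guarantee sterility. Remake contaminated batches.
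7. Keep aliquots at 4 °C for up to two weeks. For longer storage, add 5% glycerol, freeze at −80 °C and recheck delivery after thawing.
8. Apply serial dilutions to duplicate HEK293T plates and spin at 600 × g for 30 minutes. Use flow cytometry to read mCherry at its 4–8 hour peak and EGFP at 24 hours. You need both, because EGFP reports only DNA delivery. Confirm mCherry uptake in MDCK cells too.
9. To match doses, calculate transducing units per mL as 0.1 × cell number ÷ mL of stock giving 10% EGFP-positive cells.
10. Test any new handling step on half of a stock, comparing the halves at equal, non-saturating units per cell. Less mCherry with unchanged EGFP indicates cargo loss. Tube fluorescence cannot reveal this, because escaped protein still glows.
11. Confirm packaging by checking that mCherry migrates with virions on a 20–60% sucrose gradient.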